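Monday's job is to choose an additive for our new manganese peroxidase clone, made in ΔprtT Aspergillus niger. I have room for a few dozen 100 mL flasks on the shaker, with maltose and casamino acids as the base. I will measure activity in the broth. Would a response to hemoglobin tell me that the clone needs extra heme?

It would not. In this background, soy protein and skim milk lift activity as far as hemoglobin or further, and they bring no heme. Albumin gets only partway, so using it as my control could fool me.

I'll begin with 5 g/L autoclaved soy. As labs report different outcomes, I'll check it against plain medium, 2.5 g/L filtered hemoglobin and 500 mg/L fresh hemin, subtracting untransformed-host readings for each medium. If soy holds its own against hemoglobin, it becomes our additive. If not, I'll take the winner.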